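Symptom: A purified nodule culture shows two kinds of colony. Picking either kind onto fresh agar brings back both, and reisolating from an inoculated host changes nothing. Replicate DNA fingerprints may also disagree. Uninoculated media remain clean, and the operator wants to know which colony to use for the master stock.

Possible cause: Two closely associated organisms may be founding colonies together. They can also enter the same nodule, so neither more streaking nor another plant passage establishes purity.

Action: Separate the cells before choosing a stock. Transfer one colony into buffer containing sodium deoxycholate and vortex on maximum for a full five minutes. Find a concentration tolerated by both types using a dilute series and a detergent-free control. Losing one type to toxicity can resemble success.

Spread dilutions, incubate for seven days or longer, and take several colonies of each kind.

Verification: Require uniform descendants and agreement among three independent BOX-PCR preparations, each from its own culture. Inoculate hosts with individual lines, include uninoculated controls, and confirm that any nodules yield just that line. Combine 16S and housekeeping sequences with fingerprints for identification.

Decision: Bank genetically distinct, true-breeding lines separately, including non-nodulators, and redo previous measurements. Consider dimorphism when the forms match genetically, particularly if both recur after thorough dispersal.

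Limits: Experience with this remedy is sparse, and how often mixtures explain this symptom is unknown.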